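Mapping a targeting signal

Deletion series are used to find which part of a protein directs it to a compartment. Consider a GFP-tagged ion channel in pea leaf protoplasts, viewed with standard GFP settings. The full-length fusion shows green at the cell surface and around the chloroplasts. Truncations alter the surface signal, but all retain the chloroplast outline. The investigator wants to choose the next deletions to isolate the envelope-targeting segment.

The obvious inference is that the segment shared by all the constructs contains the signal. However, all the samples also share chloroplasts, whose autofluorescence can appear as a green perimeter. Chlorophyll's red emission maximum does not prevent this. A deletion series scored by outlines can therefore pursue a targeting signal that does not exist, and the emitter must be identified before further cloning.

Begin with protoplasts lacking GFP, keeping illumination, gain and display unchanged. Outlines in these cells expose the background. This effect has only limited, qualitative documentation, so its strength must be measured locally.

Next comes the decisive test, lifetime imaging of the green emission. For the full-length fusion, compare the perimeter with the labeled cell surface and the chloroplast interior. GFP generally decays with a lifetime of 2–3 ns and chloroplast background usually decays sooner, although references within the sample take precedence. Where lifetime equipment is unavailable, use spectral unmixing with GFP and unlabeled chloroplast standards.

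Then scan excitation and emission wavelengths and image again where GFP stands out best. Excitation at 482 nm with collection at 525–542 nm is a sensible first trial. Verify that the surface remains bright, since dimming everything proves nothing. An outline that is selectively lost, or that lacks the GFP lifetime, is scored as autofluorescence.

An outline that passes still requires markers or immunogold to distinguish envelope from adjacent cytosol and membranes. Detection in envelope fractions is weak support because plasma and vacuolar membranes can copurify.

Further deletions are justified only after this, with each scored by verified GFP. If the full-length fusion fails, these images offer no envelope targeting to map, although a small undetected pool remains possible. Report the surface location alone, and draw no conclusion about ion transport into chloroplasts.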